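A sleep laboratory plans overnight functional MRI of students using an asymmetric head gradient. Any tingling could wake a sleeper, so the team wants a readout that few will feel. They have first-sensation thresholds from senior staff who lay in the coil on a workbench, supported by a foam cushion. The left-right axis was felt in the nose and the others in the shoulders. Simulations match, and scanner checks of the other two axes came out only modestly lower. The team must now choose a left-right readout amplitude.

**1. Can the team take the left-right bench threshold and subtract 20%?**

No. The axis that stimulates the face can have a scanner threshold a third or more below its bench value, even when simulations match and the other axes roughly agree. Its threshold climbs steeply as the head moves footward, on the order of 20 mT/m per centimeter. A cushion leaves position unverified, and because the shoulders block deeper insertion, errors probably inflate the result. Thresholds also rise with age, especially on this axis, so senior staff are poor substitutes for students.

**2. What should they measure?**

They should test left-right first in the scanner, recruiting 20–30 people of the sleepers' ages, since individuals differ more than twofold. Recalling the staff would preserve the age bias.

Each volunteer lies in the actual RF coil at the deepest working insertion. A localizer gives the offset from isocenter of the glabella, the point between the eyebrows. At several rise times, the operator raises the amplitude to first sensation, refines it in small steps, and records where it was felt. This is repeated 2 and 4 cm footward.

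**3. How do those measurements become a setting?**

They fit all felt and unfelt outcomes, including those from people who never felt anything:

logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ

P is the probability of sensation, τ and G are zero-to-peak rise time and amplitude, and φₖ are mean-centered age and axial offset. The median is:

G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2

They evaluate it for students at the deepest position and stay well below it, because half would feel G50. Bench data should be compared at matched age and position before pooling. Dividing any leftover gap by the position slope shows whether displacement could explain it. The rough sizes above rest on one coil, so their own measurements take precedence.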